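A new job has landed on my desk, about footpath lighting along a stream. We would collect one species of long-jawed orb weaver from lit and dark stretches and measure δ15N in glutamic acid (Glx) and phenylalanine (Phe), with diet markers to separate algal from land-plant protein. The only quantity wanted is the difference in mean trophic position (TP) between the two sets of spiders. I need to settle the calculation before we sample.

Orb weavers beside a stream make me pause, because they appear to widen Glx−Phe much less than the customary 7.6‰. That matters when someone wants their absolute position or their height above insects, which would probably come out about three quarters of a level short.

Here, though, I'm subtracting spiders from spiders of the same species. Counting their step separately would add the same amount to both means, and it would vanish in the subtraction. The standard equation gives me exactly the same contrast:

TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64

What won't cancel is a difference in food source. Lamps could draw more aquatic insects into the webs, so I'll estimate f, the algal share of dietary protein, for each stretch and set β_mix = 3.4f − 8.4(1 − f). Getting f wrong by 0.1 in one group would shift my contrast by about 0.15.

I'll run the standard equation with those baselines and report lit minus dark, with its propagated uncertainty.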